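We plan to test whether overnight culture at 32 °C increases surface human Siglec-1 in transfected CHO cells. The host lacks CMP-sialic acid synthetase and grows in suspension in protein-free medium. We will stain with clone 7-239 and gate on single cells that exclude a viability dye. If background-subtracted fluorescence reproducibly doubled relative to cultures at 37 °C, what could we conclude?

Stressed cultures raise the worry of dead cells soaking up antibody, but the viability gate removes those. A subtler issue is that one epitope stands for the whole protein across conditions that might alter its surroundings. Covered sites read as missing ones, as when certain antibody fragments fail to bind closed HIV envelope assemblies, probably because adjacent subunits are in the way.

On sialylated cells, Siglec-1 engages nearby sialic acids, which can hide it even from nanomolar 7-239. Losing those sugars raises staining without adding receptor, making the less affected clone 7D2 the better guide to abundance.

That mechanism, however, requires sialic acid on the surface. Without the synthetase, these cells cannot make the activated sugar used for sialylation at either temperature, so cooling has no such mask to lift. Read the doubling in the ordinary way, as roughly twice the surface Siglec-1 per cell, using 7-239 as planned.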